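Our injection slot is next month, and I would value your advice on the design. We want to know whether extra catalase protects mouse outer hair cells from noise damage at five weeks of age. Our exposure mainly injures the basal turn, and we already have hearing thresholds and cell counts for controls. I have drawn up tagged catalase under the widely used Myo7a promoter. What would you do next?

Rebuild the construct with CAG and a loxP-flanked stop ahead of catalase, then breed to Myo15-Cre, which starts well before your exposure. The Myo7a fragment copies only the canonical isoform's expression, giving high levels in inner hair cells, low levels in apical outer hair cells and virtually none in basal ones. Those cells appear to get MYO7A from an alternative start. Catalase could thus seem useless simply because the injured cells never made it. Verify tagged catalase in basal outer hair cells at five weeks before exposing any animals.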